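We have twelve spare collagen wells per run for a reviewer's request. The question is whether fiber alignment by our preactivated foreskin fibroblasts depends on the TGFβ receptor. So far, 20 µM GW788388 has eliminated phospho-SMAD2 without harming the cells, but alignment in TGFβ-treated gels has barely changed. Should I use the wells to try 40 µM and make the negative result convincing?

Go lower instead. GW788388 can suppress remodeling at low micromolar doses and lose that effect above roughly 10 µM without toxicity. High-dose LY2109761 even induces remodeling through MEK–ERK while SMAD stays off, although that mechanism is untested for your compound.

Run six conditions in duplicate with equal DMSO: vehicle, TGFβ, TGFβ plus 2, 5 or 20 µM drug, and 20 µM drug alone. Recheck SMAD at the lower doses. Suppression there supports receptor dependence, while alignment above vehicle with drug alone shows that your original treatment was itself a stimulus.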